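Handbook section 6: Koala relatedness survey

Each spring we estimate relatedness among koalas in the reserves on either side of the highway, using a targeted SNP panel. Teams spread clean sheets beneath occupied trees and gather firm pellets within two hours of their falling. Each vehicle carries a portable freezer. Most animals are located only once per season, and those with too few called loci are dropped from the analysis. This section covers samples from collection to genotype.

Wash each pellet in lysis buffer at the tree and keep only the liquid. Freezing pellets to shave later seems to protect their coating of host cells, but expect it to lose around two thirds of loci. A fresh wash can give call rates near those of tissue.

1. Before the season, try different shaking times and forces on pellets from the same animals. Train everyone in one routine so that quality does not depend on the collector.
2. Prefill wide tubes with 800 µL of PowerFecal Pro CD1. This is the kit's starting volume, and the width lets the pellet tumble.
3. Add one pellet promptly, cap and shake to rinse its entire surface. Never skip the shaking, since buffer alone helps little. Keep the pellet intact, which probably leaves most plant matter and inhibitors inside.
4. Remove the pellet. The cells you need are now in the liquid.
5. Freeze the wash at −20°C as soon as possible, keeping it cold until then to limit degradation. Transport it frozen and extract within a month, as longer storage is untested.
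6. Transfer the liquid directly into the kit's first step, since it is already in the right buffer. Use one hour at 65°C and seven minutes of vortexing at maximum speed. Elute in 100 µL and concentrate to 50 µL.
7. Calculate missingness as uncalled loci divided by panel loci. DNA yield misleads because it includes microbes and diet. Report the worst samples and the fraction passing alongside the mean.
8. Compare genotypes between replicate pellets, or with tissue, because calls can be wrong.

If washing is impractical, swab the fresh surface and accept occasional severe failures. Alternatively, store the pellet in ethanol, remove it, centrifuge the liquid and extract the sediment.

Support is limited to koalas in humid conditions, one kit and immediate freezing. Run a pilot before using old, dry or soft faeces, other species or unfrozen storage.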